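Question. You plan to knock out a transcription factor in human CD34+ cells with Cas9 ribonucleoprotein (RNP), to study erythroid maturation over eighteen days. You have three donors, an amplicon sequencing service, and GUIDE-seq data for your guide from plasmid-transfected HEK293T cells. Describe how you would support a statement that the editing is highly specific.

Model answer. The existing data come from different cells, edited in a different way. A shortlist drawn up in a substitute system carries that system's blind spots, and whatever it omits is never examined again.

Here, GUIDE-seq can miss infrequent breaks, and sites can rank differently in CD34+ cells, possibly through differences in chromatin, repair or delivery. Although plasmids generally cause more off-target editing, every hit could be negative in the donors while an unlisted site is edited. Specificity would then be overstated.

The statement therefore needs both experimental and predicted candidates tested in CD34+ cells. I would run a genome-wide COSMID search, allowing three mismatches in the 19 PAM-proximal bases, and merge the results with the GUIDE-seq hits. I would deep-sequence them all at the working RNP dose against matched controls, confirm weak signals across donors, and report the nomination methods, site count and detection limit.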